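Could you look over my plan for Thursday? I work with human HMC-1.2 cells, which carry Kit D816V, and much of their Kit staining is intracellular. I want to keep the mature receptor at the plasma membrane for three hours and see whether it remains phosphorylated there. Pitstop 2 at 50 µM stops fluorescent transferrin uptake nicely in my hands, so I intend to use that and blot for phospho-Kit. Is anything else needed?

Your transferrin result shows that clathrin uptake is inhibited, but it cannot tell you what becomes of Kit. Denied that route, the mutant appears to enter through rafts, acquire more ubiquitin and be degraded within about three hours. A weak phospho-Kit band could simply reflect missing protein, so you need to close both routes.

On Thursday, divide the culture among DMSO, 50 µM Pitstop 2, 1 µg/mL filipin, and both drugs added together. Make the filipin fresh and shield it from light. After three hours at 37 °C, fix half of each sample in 4% paraformaldehyde for 20 minutes, permeabilise and stain for Kit. Lyse the remainder and separate mature Kit, around 160 kDa, from the 145 kDa precursor.

Relative to p85, expect the mature band to drop with Pitstop 2 alone. Interpret phospho-Kit over total Kit only if the combination preserves that band and gives membrane staining. Rescue has only qualitative support in mouse cells, and results differ among groups, so treat this run as a test of whether it works in HMC-1.2.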